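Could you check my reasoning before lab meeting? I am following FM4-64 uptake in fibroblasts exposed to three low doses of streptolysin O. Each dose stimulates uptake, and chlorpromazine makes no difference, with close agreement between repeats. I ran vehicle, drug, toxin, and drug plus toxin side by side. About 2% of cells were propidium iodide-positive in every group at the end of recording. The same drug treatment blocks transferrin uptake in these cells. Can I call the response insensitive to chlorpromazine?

Yes, you can. Failed inhibition becomes misleading when a drug and a pore-forming toxin, each tolerated alone, injure cells together. Dye leakage or repair-associated uptake could then conceal a real block. However, you measured permeabilization in the combination over the recording period, and it matched vehicle at every dose. Added damage does not explain your result, so there is no reason to repeat the titration.

Go ahead with the ordinary analysis.

1. Divide each fluorescence trace by its starting value.
2. Divide the toxin trace by the vehicle trace, and the combination trace by the drug-only trace.
3. Compare the areas under these two curves within each experiment, and give the difference with its confidence interval.
4. Show the transferrin and propidium iodide data alongside, since they establish that the drug worked and the cells stayed intact.

Report that chlorpromazine did not reduce stimulated membrane uptake across the tested doses. To make the broader claim of clathrin independence, check whether unrelated, validated perturbations, such as clathrin knockdown and potassium depletion, also fail under the same controls.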